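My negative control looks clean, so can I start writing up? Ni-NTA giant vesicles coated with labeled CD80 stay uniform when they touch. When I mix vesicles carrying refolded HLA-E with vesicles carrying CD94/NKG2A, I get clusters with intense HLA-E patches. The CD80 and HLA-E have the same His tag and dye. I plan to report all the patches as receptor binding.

Counting every patch could credit CD94/NKG2A with adhesion that HLA-E produces itself. CD80 normally stays uniform, whereas refolded, labeled class I proteins can accumulate between vesicles without receptors. Few alleles have been examined, so test yours by imaging HLA-E alone at the same density, in at least three preparations. After removing background, divide each patch's intensity by both free-membrane intensities added together. Values above 1, with a lipid dye near 1, indicate self-binding. Report that baseline, color the two populations differently, and count only HLA-E–receptor contacts toward your claim.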